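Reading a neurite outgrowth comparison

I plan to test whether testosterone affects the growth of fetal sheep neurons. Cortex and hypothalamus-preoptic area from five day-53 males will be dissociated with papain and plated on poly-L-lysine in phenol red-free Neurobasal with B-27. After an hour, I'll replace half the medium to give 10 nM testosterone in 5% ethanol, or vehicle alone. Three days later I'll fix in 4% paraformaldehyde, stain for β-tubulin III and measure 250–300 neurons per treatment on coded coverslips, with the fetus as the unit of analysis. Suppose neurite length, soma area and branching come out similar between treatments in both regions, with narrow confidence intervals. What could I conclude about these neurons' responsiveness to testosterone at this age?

You could conclude very little about their normal responsiveness, because 5% ethanol is a toxic exposure. The result would show only that testosterone made no measurable difference to the cells that survived it.

A shared vehicle usually takes care of solvent effects, but the amount matters here. Five percent by volume is roughly 850 mM, about fifty times the 0.08% blood alcohol limit commonly set for driving. Even if that figure describes the added medium and is halved in the well, it leaves over 400 mM. Applied an hour after plating, either dose would be expected to stunt neurite outgrowth severely and kill many neurons. Evaporation over three days would not undo the early injury.

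Both groups would suffer equally, but cells that can barely grow may be unable to show a hormone response, so the solvent pushes the comparison towards the very null you describe. Narrow confidence intervals and coded coverslips would make that measurement precise and unbiased without making it representative of healthy neurons.

Repeat with final ethanol at 0.1% or less. For example, diluting a 100 µM testosterone stock 1:10,000 gives 10 nM in 0.01% ethanol. Match the vehicle, and include untreated wells to confirm normal survival and outgrowth. A tight null then would argue against an appreciable effect of 10 nM testosterone on these features over three days in culture.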